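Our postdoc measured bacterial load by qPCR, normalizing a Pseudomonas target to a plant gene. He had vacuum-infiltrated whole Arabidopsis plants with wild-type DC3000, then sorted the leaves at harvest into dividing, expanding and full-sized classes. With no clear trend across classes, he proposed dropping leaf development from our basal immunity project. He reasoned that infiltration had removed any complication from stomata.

Bypassing stomata leaves coronatine free to act within the tissue. Wild-type DC3000 can therefore flatten a real developmental difference, probably by suppressing salicylic acid responses, however its abundance is measured.

Before dropping the question, he should assign plants at random to the wild type or an established coronatine-deficient mutant. He should sample each leaf class at day zero and 48 hours, keeping the expanding class separate as an intermediate. Loads should be expressed per leaf area and spot-checked by plating, since plant DNA content changes with development.

For each strain, he then subtracts mean log₁₀ load in full-sized leaves from that in dividing leaves, attaches a confidence interval, and tests whether the two gaps differ, allowing for leaves sharing a plant. The mutant's gap matters most. If it is positive while the parent's stays near zero, older leaves have resistance that the parent defeats.

Not every laboratory finds this. He can check independently whether mature leaves induce PR1 more strongly 24 hours after a 50 µM benzothiadiazole spray, relative to water.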